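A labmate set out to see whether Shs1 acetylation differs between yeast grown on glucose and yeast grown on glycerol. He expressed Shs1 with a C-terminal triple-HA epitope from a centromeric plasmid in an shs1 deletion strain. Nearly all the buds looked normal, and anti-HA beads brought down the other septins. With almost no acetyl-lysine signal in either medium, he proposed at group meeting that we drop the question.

Putting a small epitope on the protein of interest and checking cell shape is standard practice, but it never tests whether the protein is still modified normally. Shs1 acetylation depends on its tail and is strongly reduced by GFP at that end. Triple-HA, at just 3 kDa, seems to remove most of the signal too, although poorer recovery may contribute and the mechanism is unknown. His two empty lanes could therefore hide a real difference between the media.

He should go back to cells with native, untagged Shs1 and use Cdc11-GFP as the handle. Septin complexes from both cultures can be washed in 300 mM sodium acetate with 0.5% NP-40. Part of each eluate should be silver-stained and the rest blotted, using 7.5% gels so that Cdc3 does not overlap Shs1. A Cdc11-GFP strain lacking SHS1 will show which band is the right one.

The number to compare between media is acetyl-lysine intensity per unit of recovered Shs1. Calculating it for his HA samples as well will tell him whether that plasmid is fit for further acetylation work.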